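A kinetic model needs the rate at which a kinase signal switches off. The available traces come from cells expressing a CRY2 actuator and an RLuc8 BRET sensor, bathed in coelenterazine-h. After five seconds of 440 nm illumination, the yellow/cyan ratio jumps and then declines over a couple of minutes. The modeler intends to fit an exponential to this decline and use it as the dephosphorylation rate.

Let the undisturbed ratio be R = Y/C. Light near 440 nm temporarily suppresses RLuc8/coelenterazine-h emission, removing fractions y of yellow and c of cyan. The measured ratio is therefore R(1 − y)/(1 − c).

Because c exceeds y, the ratio is inflated. Both losses fade within about two minutes, so the fitted rate mixes luciferase recovery with dephosphorylation.

To make both losses negligible, record again using 100 ms of narrowband 490 nm light, which still activates CRY2. Fit those traces once identically pulsed cells with sensor and substrate, but no CRY2, stay flat.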